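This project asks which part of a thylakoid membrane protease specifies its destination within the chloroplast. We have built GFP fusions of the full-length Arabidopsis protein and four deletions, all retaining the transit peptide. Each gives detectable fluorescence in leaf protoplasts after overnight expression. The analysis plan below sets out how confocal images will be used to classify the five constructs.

A protoplast image reflects both a protein's sorting signals and the light it received after transfection. Darkness permits import but can halt thylakoid delivery, so a standard dark incubation could make a competent construct look defective.

Donors will grow on a reversed 12-hour day, placing incubation in their light period. Each construct will be co-transfected with an inner envelope marker, then split between darkness and growth light for 12 hours in W5 at 22 °C. A soluble stromal control will receive both treatments and should stay distinct from chlorophyll.

For roughly 16 cells per treatment, we will compute Pearson correlations against chlorophyll and the envelope marker. Dark samples will score envelope retention versus stromal release. Lit samples will score thylakoid delivery, indicated by a chlorophyll correlation rising from around zero to about 0.7. No deletion will be called delivery-defective unless it fails in light while the full-length fusion succeeds.

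Light dependence is not established for thylakoid proteins generally, so we will check the intact protease first. Insertion will require biochemical confirmation.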